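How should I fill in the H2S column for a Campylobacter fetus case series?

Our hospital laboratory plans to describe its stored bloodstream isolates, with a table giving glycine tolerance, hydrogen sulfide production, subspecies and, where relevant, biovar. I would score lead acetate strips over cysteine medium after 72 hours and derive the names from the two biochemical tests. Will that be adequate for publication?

A strip result arises when bacteria release hydrogen sulfide from cysteine and the gas forms dark lead sulfide on the paper. White paper tells you only that too little has reached it so far.

That matters in bovine C. fetus subsp. venerealis, where some biovar intermedius isolates are negative at 72 hours and most of those become positive by five days. Your blood isolates will probably be mainly subsp. fetus, so whether they show the same delay is something to find out by recording two readings.

1. Identify them by PCR for nahE and ISCfe1, preferably with ISC2 primers. Glycine tolerance mislabels some subsp. venerealis as subsp. fetus. Require both targets for subsp. venerealis, because ISC2 amplification has also been seen in a C. hyointestinalis strain. An isolate with nahE alone is C. fetus but gets neither biovar name.
2. Set up your vials alongside an uninoculated one, a biovar venerealis strain and an intermedius strain known to make H2S. Keep these controls for five days.
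3. Score the strips at 72 hours, continue incubating all negatives, and score them again on day five. This step does most to protect your H2S column.
4. Check that the intermedius control is the only control to blacken. With any other pattern, examine culture purity and reagents before using the data.
5. Name confirmed subsp. venerealis isolates intermedius if they are positive at either reading. Blackening alone cannot earn that name, as subsp. fetus usually does it too.
6. Run L-cysteine transporter PCR on any subsp. venerealis still negative. A 310 bp product gives biovar venerealis. A 714 bp product favours intermedius, but does not demonstrate gas production, so list the negative strip beside it.

For your paper, take the subspecies from PCR and give H2S two columns, one for day three and one for day five.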